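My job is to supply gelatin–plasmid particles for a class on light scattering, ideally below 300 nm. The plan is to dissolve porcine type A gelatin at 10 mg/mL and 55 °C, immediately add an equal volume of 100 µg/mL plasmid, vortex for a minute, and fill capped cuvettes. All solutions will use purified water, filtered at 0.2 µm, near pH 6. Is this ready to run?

Dust is the usual enemy in a scattering class, but filtered water and capped cuvettes should deal with it. The word that stops me is "immediately", because it lets one step inherit the temperature of the last. Conditions chosen to separate molecules need not suit putting them together, since their shape when they meet can affect what they build.

Here the DNA would meet gelatin well above the 40 °C or so at which its helices disappear. Whether compact packing needs those helices is unproven, but the outcome at this 100:1 ratio is known. I should expect particles around half a micrometre across, with a very broad distribution. The students would struggle to get clean fits, and would blame their own technique.

The plan needs changing: gelatin should be dissolved hot but cooled before it meets plasmid. I'll stand both solutions in a 37 °C bath until they reach that temperature, then add the DNA and vortex at full speed for a minute. That should roughly halve the diameter and narrow the spread. A little extra cooling won't ruin it, since even 23 °C does much better than 55 °C. On the preparation sheet, "immediately" becomes "once both tubes are at 37 °C".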